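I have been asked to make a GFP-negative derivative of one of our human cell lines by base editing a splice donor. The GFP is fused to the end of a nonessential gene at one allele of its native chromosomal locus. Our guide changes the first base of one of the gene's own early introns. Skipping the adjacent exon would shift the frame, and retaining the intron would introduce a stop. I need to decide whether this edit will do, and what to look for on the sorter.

Is one base enough? I would doubt it for a transfected intron-split reporter with consensus donor flanks. There, the flanks probably sustain U1 pairing, and many plasmid copies turn imperfect splicing into plenty of positive cells, so darkness takes two hits.

Here I have a native intron in a single tagged chromosomal copy, driven by its own promoter. There is no pile of plasmids to lift residual splicing over the gate. The ordinary expectation for natural genes applies: changing the first intron base usually disrupts normal splicing severely. Both skipping and retention would prevent translation from reaching the tag. I will go ahead with the single edit.

I will deliver the editor and guide, allow time for the existing fusion protein to turn over, and run the cells beside a nontargeting-guide sample and the untagged line. I expect edited cells to shift toward the untagged background. Then I will sort the negatives, sequence the site, and do the routine RT-PCR to see what transcripts remain, including any from a cryptic donor.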